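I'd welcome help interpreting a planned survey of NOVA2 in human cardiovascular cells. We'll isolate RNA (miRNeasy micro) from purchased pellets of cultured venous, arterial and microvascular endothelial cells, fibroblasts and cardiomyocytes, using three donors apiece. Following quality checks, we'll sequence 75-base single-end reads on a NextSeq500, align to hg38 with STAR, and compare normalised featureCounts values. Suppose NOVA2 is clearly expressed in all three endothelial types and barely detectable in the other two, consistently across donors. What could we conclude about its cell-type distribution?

The main thing to weigh is that these cells have been cultured. Losing flow and tissue neighbours changes endothelial expression, and each cell type is usually grown in its own medium. To create your pattern from nothing, though, culture would have to switch NOVA2 on in three different endothelial populations, or almost completely off in both fibroblasts and cardiomyocytes, in every donor. Shifts in level are likely, but such a clean, lineage-aligned split is much more readily explained by retained cell identity. It also fits NOVA2's established role as a splicing regulator in vascular endothelium.

The sequencing is adequate for this question, as 75-base single-end reads support gene-level counting, and ordinary normalisation differences are far too small to turn clear expression into near absence.

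You could conclude that, among the cultured cardiovascular cell types surveyed, NOVA2 mRNA is strongly endothelial-enriched and shared by venous, arterial and microvascular cells. The same pattern in tissue is likely, though in situ staining or single-cell data would be needed to show it directly. I would say enriched rather than exclusive, since smooth muscle cells and pericytes were not sampled and NOVA2 is also expressed in neurons.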